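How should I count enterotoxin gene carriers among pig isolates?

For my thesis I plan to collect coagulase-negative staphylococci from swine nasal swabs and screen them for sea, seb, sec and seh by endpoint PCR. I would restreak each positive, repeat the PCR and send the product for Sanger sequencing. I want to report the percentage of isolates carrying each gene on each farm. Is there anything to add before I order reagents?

Coagulase-negative staphylococci can give a correct band for any of these four genes from template a thousand to millions of times scarcer than in a carrier. Such bands are fainter, but they pass a sequence check. Restreaking won't settle it either, since some traces still show by qPCR after five single-colony passages. Your plan would count these isolates, so you need to measure copies per genome.

1. Make fresh extracts from a few positives, a verified carrier of each gene and a noncarrier. Include an extraction blank.

2. Run duplicate qPCRs for the target and the single-copy gene tufA, using 100 ng of DNA per reaction. Add a no-template control.

3. Look at the controls first. If the noncarrier or either blank shows target, clean up the workflow and repeat. Each isolate must also amplify tufA normally.

4. Average the duplicates and calculate ΔCq = Cq(target) − Cq(tufA). Subtract the carrier's ΔCq from the isolate's to get ΔΔCq. With efficient assays, abundance relative to the carrier is about 2^(−ΔΔCq).

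5. Count an isolate near or above the carrier's level as a carrier. Those with chromosomal sec lie within roughly twofold of the reference, although that range hasn't been validated as a cutoff. Exclude isolates with a ΔΔCq of about ten or more, or no detectable target. Retest anything between from several single colonies.

6. Put the remaining positives through the same test. If you are sequencing some genomes anyway, finding the gene there also confirms carriage.

Step 4 is the one that changes your percentages, because it asks whether there is enough of the gene for the cells to be carrying it. It won't tell you where a trace came from, but your count doesn't depend on that. Build each farm's percentage from confirmed carriers, and list the other bands as PCR signals only.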